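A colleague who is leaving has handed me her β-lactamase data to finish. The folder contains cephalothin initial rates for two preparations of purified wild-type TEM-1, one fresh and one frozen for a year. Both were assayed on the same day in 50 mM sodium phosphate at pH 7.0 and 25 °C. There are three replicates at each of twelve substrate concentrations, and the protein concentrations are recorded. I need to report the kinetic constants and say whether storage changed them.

My first question is whether these rates can be used as they stand. If the enzyme were KPC-2, I would hesitate, because phosphate competes for its active site with a Ki of roughly 7 mM. This buffer would raise its Km severalfold without spoiling the fit, and I would want new curves in dilute HEPES with NaCl. CTX-M-14 would also deserve a check, since it is moderately sensitive.

These preparations are wild-type TEM-1, however, which phosphate barely affects. Her buffer is suitable, and I can go ahead with the ordinary analysis without a correction or a buffer series.

I will fit each preparation to v = Vmax[S]/(Km + [S]) by nonlinear least squares, inspect the residuals and confirm that the substrate range brackets Km. Dividing Vmax by enzyme concentration gives kcat. I will then compare the two sets of estimates and their confidence intervals. A lower apparent kcat with unchanged Km would suggest that some frozen enzyme has become inactive, although an error in protein concentration could look the same. My summary will list the assay conditions alongside the constants.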